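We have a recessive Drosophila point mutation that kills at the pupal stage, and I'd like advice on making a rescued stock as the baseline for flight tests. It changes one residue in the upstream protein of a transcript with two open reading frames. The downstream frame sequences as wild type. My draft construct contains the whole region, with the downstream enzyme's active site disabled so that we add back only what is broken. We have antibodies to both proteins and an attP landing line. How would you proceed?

Leave that active site intact. Your draft assumes that the mutant chromosome makes enough downstream enzyme, which sequencing cannot tell you. One base change can alter the stability or translation of the shared message and lower both products. Because survival may take less enzyme than flight does, you could get a viable stock whose poor flying hides impairment in your experimental groups.

1. Build the transgene with both coding sequences functional and naturally arranged. This choice matters most. Keep your disabled version and an upstream-only version for working out which protein causes which phenotype.
2. Use a promoter already known to rescue, if you have one. Any other, including the native promoter, needs validation.
3. Collect several independent batches of larvae, since the mutants are still alive then. Blot for the downstream enzyme in wild type, unrescued mutants, upstream-only rescues and complete rescues. Calculate relative abundance as (sample band / sample loading control) / (wild-type band / wild-type loading control). A deficit that remains with the upstream gene but disappears with both indicates that the allele affects both. Avoid the disabled construct here, because the antibody may also detect inactive enzyme.
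4. Look for defects associated with losing the downstream enzyme, and compare flight with background-matched wild type. Score every emerging adult before setting aside those with bad wings, or you will discard the evidence of incomplete rescue.
5. Address your dosage worry directly. Compare survival and flight in wild type carrying zero, one and two transgene copies, with controls matched for the attP site.

The evidence for this kind of depletion is narrow and its mechanism is unsettled, so your allele may behave differently. If the blots show that it spares the downstream enzyme, single-gene rescue is reasonable. Otherwise, adopt the complete rescue once it passes these checks.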